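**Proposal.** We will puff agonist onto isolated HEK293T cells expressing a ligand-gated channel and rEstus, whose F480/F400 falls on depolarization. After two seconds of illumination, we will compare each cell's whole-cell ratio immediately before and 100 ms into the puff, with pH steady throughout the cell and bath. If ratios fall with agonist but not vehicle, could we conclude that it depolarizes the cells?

**Review.** Photoswitching is the obvious concern, but it settles in about a second, before your baseline.

More interesting is that you sum a whole cell to describe its surface. Such totals mislead when the conclusion depends on the share supplied by other sources. With rEstus, internal compartments that look dark at 480 nm can glow at 400 nm, making voltages read too positive even after untransfected-cell subtraction. Absolute values therefore require membrane pixels chosen at 480 nm.

You, however, ask only which way each cell moves. Over 100 ms at steady pH, its internal pool adds essentially constant light, which can neither produce a fall nor reverse one. Keep the whole-cell regions, and report that outcome as depolarization.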